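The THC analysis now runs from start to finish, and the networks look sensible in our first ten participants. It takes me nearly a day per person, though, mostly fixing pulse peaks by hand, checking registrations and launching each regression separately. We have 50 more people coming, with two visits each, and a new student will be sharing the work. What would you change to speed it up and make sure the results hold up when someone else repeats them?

I'd turn it into one command per visit, with people reviewing only what gets flagged. With 100 sessions coming, a week or two of setup will pay for itself.

- Script the regressions first, as that's the easiest saving. Use a session table, one configuration file and a cluster job array, or Snakemake if you want failed steps to resume neatly.
- Detect pulse peaks with PhysIO or NeuroKit2, validated against your ten corrected participants. Flag intervals roughly 25% away from the local median, since THC raises heart rate and fixed limits could treat the conditions differently. Warm hands and a secure sensor prevent many bad traces.
- Generate registration snapshots automatically and glance at every one, opening the images only when something looks wrong.
- Fix the software versions in a container, keep the code in Git and save manual edits as files that the pipeline reads.
- Write down exclusion rules now, including a fallback such as aCompCor for unusable pulse recordings, applied to both visits. Hide condition labels during review.
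- Script versions with and without ICA denoising (FIX, with labels spot-checked), choose the primary one now and report both. Drug-related artefacts can survive pulse regression and mimic increased connectivity, while ICA can remove real signal, so check that THC's effects keep their direction.

Before starting the new data, have the student rerun three existing participants from raw using only your written instructions. Compare quality decisions and connectivity values, and tighten the instructions wherever you disagree. Then freeze that version and run everyone through it, including the first ten.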